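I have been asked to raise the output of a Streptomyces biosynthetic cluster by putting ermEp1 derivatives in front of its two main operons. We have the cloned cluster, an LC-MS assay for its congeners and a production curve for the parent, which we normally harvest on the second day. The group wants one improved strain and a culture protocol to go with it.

A titer records what has accumulated by the moment of sampling, and new promoters can shift when that accumulation happens. Even nominally constitutive ones may start production about half a day later and sustain it for days longer. If I harvest on the parent's schedule, I could discard my best strain.

I will first randomize both promoters together, keeping their −10 and −35 boxes, in a host that tolerates the product. I will screen about a hundred clones at around 90 h, since many may make nothing and few will beat the parent.

Most of my effort belongs in the time courses. I will sample the parent and shortlisted clones in triplicate every 12 h for at least 96 h, with extra points between 12 and 30 h, recording dry biomass and every congener. Onset goes in my records as the interval from the last negative sample to the first positive one. Any culture still accumulating product keeps running until it plateaus, and each strain gets its own harvest time, before any decline.

Next I will fuse each native and synthetic promoter to a reporter, using the production host, medium and sampling times. Specific activity is (sample activity − promoterless activity) / dry biomass. RNA measurements will check that the cluster behaves like the reporters.

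I will choose the winner on product. Two strong promoters can enrich a rare congener while lowering the total, so a strong one paired with one near native strength may serve us better. Single replacements will show whether the gain needs both changes. Timing, strength and balance each need their own measurement.

The evidence for the delay is narrow, and late transcription is an unproven explanation. If the product inhibits its host, my screen could itself favor late promoters. The early samples will show what holds for our strains.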